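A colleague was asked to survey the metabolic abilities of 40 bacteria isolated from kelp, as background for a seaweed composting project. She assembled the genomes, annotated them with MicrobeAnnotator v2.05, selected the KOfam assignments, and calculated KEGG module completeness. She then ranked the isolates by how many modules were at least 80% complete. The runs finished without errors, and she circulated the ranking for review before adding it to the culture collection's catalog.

Remove the KOs that have no numeric threshold in the metadata of the KOfam release used, and do so for all 40 isolates. Selecting KOfam assignments looks cautious, but this MicrobeAnnotator version applies no score or e-value requirement to those profiles. Meaningless matches thus count as enzymes. Since some modules need only one KO, the present ranking may reward abilities that the isolates do not have.

If the catalog needs one of the removed functions, give its profile a cutoff. Search it against the sequences from which it was made, note the lowest bit score, and readmit only proteins that reach it. Few are likely to. Simply tightening the e-value could retain members of the same superfamily that do something else. Any module depending on a KO that cannot be rescored should read "unassessed."

Calls that meet an established threshold can stand. Stopping there, however, would penalize little-studied marine families, whose enzymes often differ from the references. Obtain the complete search output, with a fresh search if needed. For each protein that has no annotation, list the hits having both an e-value of 1e-5 or lower and a bit score of at least 50% of the threshold. Add the KO only if that list contains no other. Anvi'o can apply this test, with its bit score fraction explicitly set to 0.5.

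Next, represent each protein by its accepted hit with the lowest e-value, recalculate completeness, and rank again. Lay the original, pruned, and final results side by side. Short modules that turn up complete in unrelated families against expectation should be traced to individual hits. Where a call determines which isolates lead, align the protein with references and look for the expected domains and pathway neighbors.

The catalog should describe these abilities as predictions. The procedure has only been evaluated computationally in bacteria, its relaxed cutoffs are not known to be the best, and an added enzyme may work on a similar compound instead.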